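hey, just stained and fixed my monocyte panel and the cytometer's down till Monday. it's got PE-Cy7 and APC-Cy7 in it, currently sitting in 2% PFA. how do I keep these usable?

Get them out of the PFA now and they should be fine on Monday. Fixation only needs 15 to 20 minutes, and sitting in it for days degrades the Cy7 tandems and raises monocyte autofluorescence.

Spin at about 500 g for 5 minutes, wash twice in cold FACS buffer (PBS with 1% BSA and 2 mM EDTA), and resuspend in 200 to 300 µL. Keep them capped, wrapped in foil and at 4°C, away from the back of the fridge where they might freeze. Light is especially hard on tandems, so keep them covered on the bench too.

Give your single stains, unstained cells and FMOs the same fixation and storage. If you haven't made compensation controls, do it today with the same antibody vials, since fresh ones on Monday won't match the aged dyes.

On Monday, resuspend well, filter any clumps and set fresh compensation. Expect some shift in scatter and perhaps slightly dimmer tandems. Breakdown shows up as extra PE signal on PE-Cy7 positive cells, or extra APC on APC-Cy7 positive cells, so check your PE and APC FMOs before believing any dim populations there. If the repair drags on much past Monday, borrow another cytometer, as three or four days is about as far as I'd comfortably push these.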